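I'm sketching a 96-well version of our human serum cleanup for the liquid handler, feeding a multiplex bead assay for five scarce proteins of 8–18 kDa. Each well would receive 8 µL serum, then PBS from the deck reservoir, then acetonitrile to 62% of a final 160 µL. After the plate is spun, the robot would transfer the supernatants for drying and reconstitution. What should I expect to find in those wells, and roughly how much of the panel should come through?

The first thing to do is fill that reservoir with water. As drafted, I should expect wells with little albumin and poor recovery of the panel. This is still human serum diluted twentyfold, where PBS makes small, scarce markers precipitate at lower acetonitrile percentages. With water at 60–65%, they mostly remain dissolved as a group while the abundant proteins fall out. The robot could repeat the same loss very precisely, so tight replicates wouldn't reassure me.

Nor would I keep PBS and program 50% solvent. The bulk protein precipitates mainly between 50% and 60%, so I'd be giving up depletion.

My pilot will run as follows.

1. I'll spike pooled serum with all five intact proteins, since any one of them may depart from the group's behaviour.
2. The robot will mix 8 µL serum with 56 µL water in a solvent-resistant plate. Neighbouring columns will get PBS or 140 mM NaCl in place of water.
3. It will add 96 µL acetonitrile, giving 60%, and mix again.
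4. I'll seal the plate and keep it at 20 °C for an hour.
5. I'll spin at 12,000 × g for 10 minutes, moving the mixtures to tubes if the plate or rotor isn't rated for that.
6. I'll dry the separated supernatants and pellets, redissolve them in identical buffer, and measure albumin and each target in both.

For water, I expect around 95% average removal of the major proteins, with the panel mostly in the supernatant. If a target is lost with NaCl but kept with water, that points to salt. If only PBS loses it, I'll look to that buffer's pH or ingredients. Anything lost under all three conditions gets a 45–70% acetonitrile screen in water.

I'll write the production script for water, and allow PBS only if it matches on albumin removal and all five recoveries.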